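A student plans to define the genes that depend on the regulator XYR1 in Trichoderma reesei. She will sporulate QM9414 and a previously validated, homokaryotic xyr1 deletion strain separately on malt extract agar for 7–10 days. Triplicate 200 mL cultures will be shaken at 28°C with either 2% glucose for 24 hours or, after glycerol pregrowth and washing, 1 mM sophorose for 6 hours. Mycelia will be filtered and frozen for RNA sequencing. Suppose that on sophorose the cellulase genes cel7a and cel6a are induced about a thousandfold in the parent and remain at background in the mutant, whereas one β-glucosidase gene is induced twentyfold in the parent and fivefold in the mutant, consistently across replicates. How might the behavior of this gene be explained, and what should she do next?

Residual induction in a deletion strain raises the question of surviving wild-type nuclei, since this fungus has multinucleate hyphae. Here the strain is a validated homokaryon and was sporulated separately. Moreover, enough parental material to give fivefold induction of this gene would lift the far more inducible cel7a and cel6a well above background. They stay silent, so the residual response belongs to the mutant.

The gene is therefore partly XYR1-dependent. Assuming similar expression in both strains on glucose, XYR1 contributes about fourfold, directly or indirectly, and the remaining fivefold arises without it. That remainder could reflect another sophorose-responsive regulator or release from CRE1-mediated glucose repression. Either is reasonable, because the several β-glucosidase genes need not share the strict control of the major cellulases.

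She should confirm the strain-by-carbon-source interaction in her count model and classify the gene as partially dependent, with cel7a and cel6a fully dependent. To explain the remainder, she can run RT-qPCR on both strains after transfer with and without sophorose. An equal rise in the mutant without sophorose would indicate derepression, while a sophorose-specific rise would indicate a second induction route.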